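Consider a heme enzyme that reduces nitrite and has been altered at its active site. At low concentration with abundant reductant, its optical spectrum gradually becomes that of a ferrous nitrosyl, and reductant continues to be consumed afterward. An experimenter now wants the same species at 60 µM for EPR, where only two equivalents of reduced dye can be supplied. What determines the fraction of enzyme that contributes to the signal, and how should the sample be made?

The signal reflects a balance between making the nitrosyl and losing NO from it, which a simplified two-state model captures.

1. Let θ be the occupied fraction. Nitrite reduction fills vacant sites at a rate k_f(1 − θ), where k_f depends on electrons being available. NO leaves at a rate k_off θ.
2. Equating these gives θ = k_f/(k_f + k_off). Abundant reductant sustains k_f, so a dilute sample stays nearly full.
3. Each replacement costs electrons. With two equivalents, turnover drains the supply and k_f falls. Simply scaling up therefore leaves something like half or more of the signal missing.
4. Free NO provides a second way to fill sites, at a rate k_on[NO](1 − θ). The balance becomes θ = (k_f + k_on[NO])/(k_f + k_on[NO] + k_off).
5. When k_on[NO] greatly exceeds k_off, θ approaches one even as k_f vanishes. The central conclusion is to add a large excess of NO donor after reduction.
6. Reaching that state takes time. In variants, slow loss of the proximal ligand appears to pull an unfavorable reduction forward, so extra reductant need not speed it up. A first-order phase is complete to the extent 1 − 2^(−t/t½). If t½ is 30 minutes, ten minutes gives a fifth and 90 minutes gives seven eighths.

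In practice, incubate the enzyme with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7, for 30 minutes. Add diethylamine NONOate to 1.8 mM from a 20 mM anaerobic stock at pH 11 or above. Leave it capped for 60 minutes and freeze without admitting air.

The model does not establish optimal doses or times. Test the outcome by counting spins before and after donor addition against Cu-EDTA, near 100 K and without saturation. High occupancy alone does not show that the species is a catalytic intermediate.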